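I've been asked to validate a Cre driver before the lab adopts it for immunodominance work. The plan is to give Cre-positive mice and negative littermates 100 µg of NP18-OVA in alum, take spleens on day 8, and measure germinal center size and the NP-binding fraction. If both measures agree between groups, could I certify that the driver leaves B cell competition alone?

That certificate would rest on a single, heavily driven response. Once a system has more push than it needs, quite different internal states give the same result. I remember that sea urchin skeleton genes still switch on when β-catenin synthesis is blocked just after fertilization. They need the protein, but the little already made is enough.

My surplus would be avidity. Eighteen NP haptens per ovalbumin should leave hardly any OVA binders to displace. If the driver exaggerates dominance, the NP fraction can barely rise, and I'd approve a line that biases our later experiments. Total size won't rescue me, since composition can change while size holds steady.

So agreement would certify little: conjugates of about 17 NP or more can erase a competition phenotype. I'll prepare batches near NP3 and NP9, estimating density as (A430/4230)/(A280/30590), and check in wild-type mice that both specificities coexist, with OVA ahead in one and NP in the other. Then I'll immunize both groups with each, staining with NP-PE and OVA tetramer in parallel tubes. I'll sign off only if the per-mouse ratios of dominant to subdominant cells agree closely under both conjugates.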